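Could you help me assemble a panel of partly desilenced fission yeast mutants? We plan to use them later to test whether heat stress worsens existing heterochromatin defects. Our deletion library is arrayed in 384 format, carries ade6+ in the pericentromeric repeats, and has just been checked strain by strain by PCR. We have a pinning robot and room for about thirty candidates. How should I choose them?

Wrongly labelled deletions are the usual fear with a library, but your PCR checks cover that.

The harder part is that you want the middle of a reporter's range. Mild effects are easily imitated by anything else that influences the readout, so two assays that agree at the extremes can select quite different intermediates.

With ade6+, the tempting choice is pink colonies on low adenine. Many of those probably have altered pigmentation with normal silencing, though the cause is unproven. You could end up heating a panel that largely lacks the defect you meant to worsen.

Choose by growth instead. Experience is limited, but expect known silencing genes to make up about a third of intermediate growers and only a tenth of pinks, even though both readouts find strong mutants well.

Pin four replicates on PMG lacking adenine, alongside wild type, clr4Δ and sir2Δ, and allow about five days at 32°C. Assign 1 for strong growth, 2 for intermediate, 3 for slightly above wild type and 4 for wild type. Shortlist all 1s and 2s, with no colour condition or allowance for pinks. Confirm them by RT-qPCR of native repeats, then use the 2s as your panel and the 1s as severe references.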